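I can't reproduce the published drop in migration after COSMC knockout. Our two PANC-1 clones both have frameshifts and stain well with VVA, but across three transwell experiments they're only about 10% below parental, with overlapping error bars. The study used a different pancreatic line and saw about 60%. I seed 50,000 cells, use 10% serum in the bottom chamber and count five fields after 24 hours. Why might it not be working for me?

Your result may well be right for PANC-1, since the effects of COSMC loss vary between lines, and VVA staining supports a working knockout. I'd check these in order:

1. The lines may differ biologically. Compare parental and knockout staining with VVA, and with PNA after sialidase, because already truncated parental glycans would leave little to lose.
2. Your assay may have plateaued. Try 25,000 cells at 8, 16 and 24 hours after overnight serum starvation, matching the paper's coating and pore size.
3. Five fields may be too noisy. Count whole membranes blind, and include no-gradient and cytochalasin D controls, plus a parallel growth plate.

If the controls work and the gap stays small, report little or no effect in PANC-1. Testing the published claim itself requires their line.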